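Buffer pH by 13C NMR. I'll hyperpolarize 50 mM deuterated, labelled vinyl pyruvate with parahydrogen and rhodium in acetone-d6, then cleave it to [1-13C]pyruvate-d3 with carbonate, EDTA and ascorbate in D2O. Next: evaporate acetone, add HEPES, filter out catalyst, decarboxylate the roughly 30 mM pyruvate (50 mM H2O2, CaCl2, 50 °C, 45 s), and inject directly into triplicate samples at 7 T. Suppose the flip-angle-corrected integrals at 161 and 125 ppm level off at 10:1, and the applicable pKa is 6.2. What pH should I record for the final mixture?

Record pH 7.2. The 161 ppm signal is bicarbonate and the 125 ppm signal is dissolved CO2, so the Henderson–Hasselbalch equation gives pH = 6.2 + log10(10) = 7.2.

Could incomplete decarboxylation contaminate either integral? Peroxide is in modest excess, and warming should drive most of the pyruvate to products, but the measurement doesn't need full conversion. Residual pyruvate C1 appears near 171 ppm and its hydrate near 179 ppm, while the carboxyl of any peroxide adduct should lie in that same region. At 7 T, carbon resonates at about 75 MHz, so even pyruvate is roughly 750 Hz from bicarbonate, far beyond ordinary linewidths. Leftover precursor would reduce both product signals without changing their equilibrium ratio.

The plateau indicates that bicarbonate and CO2 have equilibrated, and their exchange keeps their polarization approximately equal as it decays. With flip angles already corrected, the integral ratio represents the concentration ratio. A 10% error in that ratio would shift the result by only about 0.04 pH units.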